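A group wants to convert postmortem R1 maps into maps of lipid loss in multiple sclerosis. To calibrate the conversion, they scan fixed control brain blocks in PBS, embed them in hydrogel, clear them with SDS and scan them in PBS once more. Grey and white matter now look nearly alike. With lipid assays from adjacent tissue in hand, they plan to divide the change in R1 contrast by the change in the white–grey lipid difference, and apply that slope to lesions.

**1. How could this calibration distort the lesion maps?**

Clearing can expand a block up to about threefold in volume, and returning it to PBS does not undo this. Part of the contrast drop therefore reflects dilution of nonlipid material. Assigning it all to lipid probably makes the slope too steep, so a given R1 change caused by lipid loss would be translated into too little loss.

**2. What should they measure before fixing the slope?**

They should equilibrate the unstained blocks in 47.5% thiodiethanol (TDE) until size and R1 are steady, verify near-baseline grey and white volumes, and scan again with a vial of medium. Contrast may partly return. Taking C as white R1 minus grey R1, they should report 1 − C(after)/C(baseline) in both media and carry both contrast changes through the calibration.

**3. Does TDE give the true lipid slope?**

It does not. Support for the recovery is limited, and TDE's own signal and relaxation effects could contribute. They should examine the vial and decay curves, test adjacent tissue for iron loss and residual lipid, and treat the maps as provisional.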